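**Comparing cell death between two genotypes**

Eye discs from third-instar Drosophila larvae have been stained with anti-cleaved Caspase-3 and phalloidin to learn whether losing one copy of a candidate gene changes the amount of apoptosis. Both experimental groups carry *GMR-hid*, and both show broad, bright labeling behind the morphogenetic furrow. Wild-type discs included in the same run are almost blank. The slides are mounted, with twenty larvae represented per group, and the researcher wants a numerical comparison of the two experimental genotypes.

The choice of marker becomes a concern when a conclusion rests on weak Caspase-3 staining in normal discs. The antibody can miss baseline death even when it detects induced death well. Anti-cleaved Dcp-1 may then reveal dying progenitors just ahead of the furrow, although laboratories obtain mixed results and each should check its own controls.

Here, both groups carry *GMR-hid*, which drives heavy apoptosis behind the furrow, and both are clearly labeled. The quantity being compared is strongly induced death, for which Caspase-3 is suitable. The existing slides can be analyzed in the ordinary way.

1. Code the slides so that the person measuring them does not know the genotype. Use discs of comparable stage, and exclude torn or folded specimens by rules set beforehand.
2. Adjust the confocal microscope so that the brightest specimens do not saturate the detector. Acquire stacks through the full epithelium, with the same settings and section spacing for both groups.
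3. Make maximum projections and identify the furrow from the phalloidin signal. Outline the eye field posterior to it, where the transgene is expressed.
4. Select one threshold that separates labeled cells from background, and apply it to every image.
5. Divide the Caspase-3-positive pixels within each outline by all pixels within that outline. Record the outlined area as well, since a change in tissue size can alter the fraction.
6. Treat each larva as one observation, averaging its discs if both were measured. Plot the individual values and estimate the difference between genotypes with a confidence interval.
7. Report the antibody, the region and the labeled fraction, describing the result as an area measurement.

A smaller fraction in the heterozygotes supports suppression of *hid*-induced death, and a larger one supports enhancement. The wild-type discs simply show how the stain looks without the transgene. Because the comparison makes no claim about how much death they normally contain, it needs no second marker.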